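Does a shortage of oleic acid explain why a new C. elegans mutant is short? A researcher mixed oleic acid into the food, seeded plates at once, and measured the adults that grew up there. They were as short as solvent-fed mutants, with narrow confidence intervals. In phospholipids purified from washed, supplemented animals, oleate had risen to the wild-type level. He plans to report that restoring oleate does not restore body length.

An unchanged phenotype arises either because the supplement never arrived or because its arrival was insufficient to fix the defect. The first possibility makes free acids added at seeding unreliable, and is the reason to prefer methyl esters for that route.

In these animals, however, phospholipid oleate returned to normal, which shows that the supplement was absorbed and used. That leaves the second explanation, and repeating the work with an ester is unnecessary. He should report the length difference and its confidence interval beside the lipid data, concluding that restoring overall oleate does not correct body length.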